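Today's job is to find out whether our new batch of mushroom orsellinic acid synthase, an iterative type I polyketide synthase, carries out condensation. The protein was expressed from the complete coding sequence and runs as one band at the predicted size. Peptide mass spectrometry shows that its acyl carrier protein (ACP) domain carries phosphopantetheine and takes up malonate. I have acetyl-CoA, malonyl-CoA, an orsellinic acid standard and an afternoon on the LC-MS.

Do I need a second carrier? That matters when an ACP has been cut out of its synthase, since it may then load properly but give no product with an active ketosynthase. In that case I would run *E. coli* holo-ACP alongside it. This protein is full length, however, so its carrier is still tethered in its normal place. I will use the ordinary assay, incubating the enzyme with both acyl-CoAs and comparing the extract with the standard. No-enzyme and cerulenin-treated reactions will serve as controls.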